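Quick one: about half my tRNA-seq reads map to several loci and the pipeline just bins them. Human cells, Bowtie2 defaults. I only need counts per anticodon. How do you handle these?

Keep them and count at the anticodon level. Many human tRNA genes are identical or nearly so, and most of those reads will be ambiguous between loci that share an anticodon.

- Build a mature tRNA reference from the GtRNAdb high-confidence set plus mitochondrial tRNAs. Remove introns, add the CCA ends and collapse identical sequences.
- Trim adapters and realign with Bowtie2 using --very-sensitive-local -N 1 -L 15 -a, which tolerates modification-induced mismatches better and reports all hits.
- Keep each read's top-scoring alignments. If they all share an anticodon, count the read once for it. Otherwise, mark it as ambiguous and report that fraction.
- Turn off any MAPQ filter, which is probably what's discarding them now, since Bowtie2 gives tied hits a score of 0 or 1.

Keep initiator and elongator methionine separate, and likewise mitochondrial and cytosolic tRNAs. The resulting raw counts can go straight into DESeq2.

If you're happy to swap pipelines, mim-tRNAseq handles clustering and modification-aware alignment and gives anticodon counts directly. It's the better choice if many reads remain ambiguous or unmapped. Either way, comparing one anticodon between samples is safer than comparing different anticodons within a sample, because reverse transcription efficiency differs between tRNAs.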